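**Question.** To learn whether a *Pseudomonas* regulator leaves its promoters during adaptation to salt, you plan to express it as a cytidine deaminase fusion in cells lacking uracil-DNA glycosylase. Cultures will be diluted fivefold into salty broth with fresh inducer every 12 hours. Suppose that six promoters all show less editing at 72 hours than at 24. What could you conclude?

**Model answer.** Inducer exhaustion is unlikely, since the supply is regularly renewed. More important, the record is kept in dividing cells that it may harm, and fitter relatives can displace them. Similarly, sickly yeast living on a split essential gene can regain the intact protein overnight, probably because cells that rebuild the gene spread.

Promoter edits may be the handicap here, so their decline could mimic the regulator's departure. Yet departure would only stop new edits, without erasing old ones.

Nothing about release follows. Editing can peak near 24 hours and then fall under continued induction, probably because edited cells are outgrown. Locate the peak with and without salt by Sanger sequencing at 12, 24, 36 and 48 hours, and map targets at that time. Test late occupancy directly by chromatin immunoprecipitation.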